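Dear Colleague,

A treatment looks weak when the background has already delivered it. Glioblastoma cells grown with human platelet lysate can have interferon signalling switched on before any drug arrives. Nobody knows the responsible ingredient, but it probably shrinks responses to test compounds, and diluting the lysate doesn't reliably restore a resting baseline.

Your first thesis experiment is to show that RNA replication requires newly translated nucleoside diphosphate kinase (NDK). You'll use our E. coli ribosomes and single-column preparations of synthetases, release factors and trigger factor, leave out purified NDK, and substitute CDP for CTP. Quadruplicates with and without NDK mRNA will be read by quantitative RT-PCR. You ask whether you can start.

Your negative control also contains biological preparations, and these can perform a function without appearing under its name in the recipe. They are your lysate, and residual host NDK is your unplanned stimulus. Both sets of tubes could make CTP, leaving you to conclude that the gene hardly matters.

So please prepare the mixture differently first. We do know a particular offender: trigger factor can remain high in NDK activity even when stringently repurified. Since translation proceeds without it, omit it. The other proteins need two successive stringent affinity passes, and the ribosomes need two washes with 0.33 M KCl and 1% Triton X-100. Test the assembled mixture against a blank and 1.6 and 16 nM NDK standards. Don't be alarmed if yield drops, as replication can work with too little protein to quantify on a gel.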